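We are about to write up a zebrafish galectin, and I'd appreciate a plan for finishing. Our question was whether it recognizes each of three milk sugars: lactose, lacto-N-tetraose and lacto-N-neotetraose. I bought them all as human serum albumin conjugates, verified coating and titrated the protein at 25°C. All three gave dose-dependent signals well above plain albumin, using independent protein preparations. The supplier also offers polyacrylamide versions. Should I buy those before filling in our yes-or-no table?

Most people buy a panel on one carrier, and the drawback is that an unsuitable presentation can make a true ligand look negative. A blank would therefore need a second carrier, a run at 4°C and a check on natural material before you entered "no". All three of your candidates bound, so there is no blank to explain. A reproducible, specific signal on one carrier is sufficient, and a polyacrylamide failure would not cancel it. Finish with the albumin set.

1. Subtract the plain albumin reading at each protein concentration and plot the replicate curves.
2. Confirm specificity by preincubating the galectin with each soluble conjugate, starting at around 400 µg/ml. Run a non-binding conjugate in parallel, which should leave the signal intact.
3. Put each product's structure, spacer and loading in the methods.
4. Provided the competition works, enter "yes" for all three, stating that binding was measured on albumin conjugates at 25°C.

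Keep the conclusion to these three sugars, since the experiment says nothing about glycans outside your panel.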